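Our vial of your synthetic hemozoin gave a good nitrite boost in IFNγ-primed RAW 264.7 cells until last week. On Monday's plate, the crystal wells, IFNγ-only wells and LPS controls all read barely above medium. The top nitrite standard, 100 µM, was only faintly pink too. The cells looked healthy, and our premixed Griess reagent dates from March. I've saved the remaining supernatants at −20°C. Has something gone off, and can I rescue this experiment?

Your Griess reagent has most likely gone off, and the experiment is probably recoverable. The faint 100 µM standard points to the assay, since it should be strongly magenta. Premixed reagent deteriorates with storage, whereas nitrite keeps well at −20°C.

1. Make fresh 1% sulfanilamide in 5% phosphoric acid and, separately, 0.1% N-(1-naphthyl)ethylenediamine (NED) in water. Store both dark at 4°C.
2. Before thawing samples, test old and new reagent against your old standard and freshly made sodium nitrite. If only the new reagent works, you have your answer. If the old standard stays pale with both, replace it. If everything is pale, check the acid and the NED powder, or use a new kit.
3. Thaw the supernatants and spin at about 10,000 × g for 5 minutes, because stray crystals add absorbance.
4. Mix 50 µl of sample with 50 µl sulfanilamide, wait 5 to 10 minutes in the dark, then add 50 µl NED. Read at 540 nm after another 10 minutes, against 0 to 100 µM standards in your culture medium.

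Try one LPS supernatant first to spare the rest. If it is still blank with a good standard curve, the cells also failed to respond, so repeat with fresh IFNγ and LPS on an earlier passage. Nothing here implicates the hemozoin.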